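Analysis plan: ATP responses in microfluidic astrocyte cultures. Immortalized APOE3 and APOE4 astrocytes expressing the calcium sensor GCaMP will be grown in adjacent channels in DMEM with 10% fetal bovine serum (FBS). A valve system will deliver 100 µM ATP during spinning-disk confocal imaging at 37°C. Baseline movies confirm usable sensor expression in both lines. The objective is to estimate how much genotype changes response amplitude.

Primary comparison. Genotypes will be compared with 10% FBS from one lot in both the running medium and the ATP reservoir. The customary saline flush is omitted because APOE3 peaks climb to APOE4 levels within 2-5 minutes of serum loss. That could erase an expected difference of roughly 2.5-fold, whichever indicator reports it.

Secondary conditions. Separate channels will receive saline or medium with lipoprotein-deficient serum for five minutes before ATP. Reversal channels will undergo withdrawal followed by five minutes in complete serum. Conditions will never be pooled.

Outcome and model. The outcome is background-corrected peak (F − F0)/F0, where F0 is resting fluorescence, averaged per channel. We will fit genotype, medium and their interaction, with at least three passages as blocks.

Interpretation. Masking will be inferred if withdrawal reversibly increases APOE3 amplitudes while APOE4 amplitudes barely move. Equal amplitudes in serum will prompt checks of reservoir contents and sensor saturation before a null result is reported.

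Limits. The rationale rests on a single pair of lines, so we will repeat with another serum lot. Depletion only implicates lipoproteins, and conclusions will be confined to culture.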